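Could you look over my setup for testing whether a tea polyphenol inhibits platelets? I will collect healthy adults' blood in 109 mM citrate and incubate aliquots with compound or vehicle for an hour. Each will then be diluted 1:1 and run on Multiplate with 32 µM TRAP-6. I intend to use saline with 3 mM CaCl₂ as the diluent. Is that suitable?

Yes, it is. Calcium diluent falls short when citrated blood is tested with TRAP about five minutes after the draw. It then gives roughly 20 units less than plain saline, so such runs call for saline with its own range, or for hirudin tubes. Your hour of incubation takes every aliquot past 30 minutes, when calcium gives roughly 20 units more. Run compound and vehicle together, within 120 minutes of collection, and compare them within each donor. Go ahead with 154 mM NaCl containing 3 mM CaCl₂.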